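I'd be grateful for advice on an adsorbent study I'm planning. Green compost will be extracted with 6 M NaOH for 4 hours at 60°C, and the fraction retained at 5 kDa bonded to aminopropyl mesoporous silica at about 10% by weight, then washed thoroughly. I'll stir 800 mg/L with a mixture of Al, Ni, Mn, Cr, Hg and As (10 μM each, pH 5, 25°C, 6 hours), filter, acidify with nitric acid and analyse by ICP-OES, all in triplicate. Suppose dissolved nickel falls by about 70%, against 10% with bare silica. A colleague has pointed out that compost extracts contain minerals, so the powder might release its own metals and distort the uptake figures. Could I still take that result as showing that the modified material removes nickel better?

ICP-OES measures the net change in dissolved nickel, so the direction of any leaching matters. Nickel released by the powder would raise the final concentration and make uptake look smaller. Other released ions, such as calcium, would mainly compete for binding sites, which pushes the same way.

The amounts are also small. Your solution contains about 590 μg/L of nickel, and the powder supplies about 80 mg/L of compost-derived material. Even if that material held a generous 100 mg/kg of nickel after size separation and washing, complete release would add only roughly 8 μg/L. The gap between your two adsorbents is about 350 μg/L. Nickel hydroxide will not precipitate at pH 5, and traces of leached iron or aluminium would carry down very little nickel at that pH.

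So yes, you can conclude that the modified material removes nickel better than bare silica from this mixture under these conditions. The uptake is about 0.51 mg/g against 0.07 mg/g, consistent with binding by the carboxyl and phenolic groups of the humic-like coating.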